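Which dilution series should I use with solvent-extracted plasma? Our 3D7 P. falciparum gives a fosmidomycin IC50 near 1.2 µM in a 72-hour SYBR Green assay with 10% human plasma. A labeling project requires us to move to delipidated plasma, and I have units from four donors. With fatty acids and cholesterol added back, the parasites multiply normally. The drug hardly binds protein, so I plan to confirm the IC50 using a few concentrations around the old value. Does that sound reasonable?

Center the series on 0.4 µM, because the IC50 will probably drop about threefold. When fosmidomycin blocks isoprenoid synthesis, parasites sustain protein prenylation with salvaged prenols, and even 10% plasma provides enough to help. Fatty acids and cholesterol cannot replace them. Untreated parasites make their own isoprenoids, so healthy growth hides the difference.

Pilot twofold steps from 0.025 to 6.4 µM, widening until you see both plateaus. Keep part of each unit whole and extract the rest. Dialyze away the solvent, and supplement that medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Assay both portions together, divide each donor's whole-plasma IC50 by the delipidated value, and average the log ratios.

Add an arm with 5 µM geranylgeraniol to confirm salvage, allowing for an IC50 over tenfold higher. A prenol kinase knockout, if available, should barely respond to delipidation, but needs much lower doses.

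Don't call your new medium prenol-free, as extraction leftovers or red cells may contribute. Lipid-rich albumin also contains prenols. The threefold estimate rests on limited evidence, and geranylgeraniol is only the likely protector, so trust your own paired ratios.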